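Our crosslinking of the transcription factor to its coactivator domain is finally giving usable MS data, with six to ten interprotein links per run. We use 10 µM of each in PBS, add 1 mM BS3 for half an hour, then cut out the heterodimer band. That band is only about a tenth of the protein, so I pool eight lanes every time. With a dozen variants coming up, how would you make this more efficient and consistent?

Since the chemistry works, I'd keep it and replace the eight lanes with one larger preparation. Test these on wild type first:

- Try quenching with 50 mM Tris and digesting in solution, then enriching crosslinked peptides by peptide size exclusion or strong cation exchange. This suits a dozen variants, provided the gel shows few higher oligomers.
- If you need the isolated heterodimer, concentrate the quenched reaction and load one wide preparative well.
- To raise yield, compare 20 and 40 µM protein with 0.5 to 2 mM BS3, stopping before smears appear. Ten percent is already respectable.

Dissolve BS3 immediately before use, fix the time and temperature, and run triplicates with wild type in every batch. Compare link intensities rather than counts, since identifications vary between runs, and remember that lysine variants change the available sites.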